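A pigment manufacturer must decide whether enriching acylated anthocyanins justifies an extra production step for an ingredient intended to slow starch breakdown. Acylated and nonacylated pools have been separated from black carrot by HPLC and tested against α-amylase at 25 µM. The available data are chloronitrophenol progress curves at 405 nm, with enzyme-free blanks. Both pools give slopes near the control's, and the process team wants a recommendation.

The recommendation depends on true rates, so consider what a slope contains. Let i be fractional inhibition and g the factor by which a preparation inflates apparent product release. Then

sample slope/control slope = g × (1 − i).

Thus g of roughly 1.1–1.3 would cancel 10–25% inhibition. Black carrot pools can cause such masking even after HPLC. Enhanced product absorbance is one unproven explanation, and enzyme-free blanks, lacking product, would miss it. One slope cannot determine both unknowns.

Heat contains no g. For cell volume V and molar reaction heat H, power is P = H × V × v. Complete conversion of starting substrate S0 gives Qtot = H × V × S0. Dividing yields

v = S0 × P/Qtot.

Therefore, inject enzyme once, to about 5 nM, into a calorimeter holding 1 mM substrate at 37 °C. Integrate baseline-corrected power to completion, confirming similar total heats. Compare both pools with an uninhibited control at 100 and 25 µM. If only calorimetry detects inhibition at 25 µM, base the production decision on its ranking.

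Acylation may bring no advantage. Evidence across labs is mixed, so check both pools against cyanidin-3-glucoside under identical conditions.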